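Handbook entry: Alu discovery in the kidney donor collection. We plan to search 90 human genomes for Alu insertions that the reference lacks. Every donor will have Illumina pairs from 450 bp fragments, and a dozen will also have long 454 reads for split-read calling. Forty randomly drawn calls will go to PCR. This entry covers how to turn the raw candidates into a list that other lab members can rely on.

1. Exclude every candidate within 200 bp of a 7SL RNA annotation from the final merged list. Such human calls are often false, judging from PCR of gene-interrupting candidates without a matched comparison. RepeatMasker files 7SL under srpRNA, so an Alu mask misses it.
2. Before merging, mask 450 bp, one fragment length, around reference Alus for read pairs. Pairs there mimic insertion support, a finding from inspecting alignments rather than counting errors.
3. Require two supporting fragments, pooled across donors, at each of the 5′ and 3′ breakpoints, so that both ends have read-pair evidence.
4. Leave the Alu mask off long split reads, which cross the junction directly. Require one fragment across either breakpoint.
5. Merge calls within 100 bp, preferring the more precise split-read coordinates. All these widths are starting values whose cost in true insertions is unknown.
6. PCR-test gene-interrupting candidates separately, because forty random calls can easily miss a small false class. Release the merged, 7SL-filtered list with the two PCR results reported separately.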